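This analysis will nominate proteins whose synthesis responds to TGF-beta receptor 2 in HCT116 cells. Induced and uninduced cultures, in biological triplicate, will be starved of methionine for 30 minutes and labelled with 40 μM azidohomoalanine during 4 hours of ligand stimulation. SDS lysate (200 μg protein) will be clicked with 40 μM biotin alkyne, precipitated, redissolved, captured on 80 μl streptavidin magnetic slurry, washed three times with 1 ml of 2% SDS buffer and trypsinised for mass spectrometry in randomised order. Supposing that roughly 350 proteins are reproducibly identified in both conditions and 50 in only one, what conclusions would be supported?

Your mass spectrometer will mostly see ordinary peptides, so the evidence that a protein is new comes from its retention on the beads. Endogenously biotinylated carboxylases and streptavidin will appear regardless of labelling, as may some abundant proteins that stick or react nonspecifically with the alkyne. To explain most of your list, though, that background would have to rival the labelled material. Four hours should label very roughly a few percent of your 200 μg, giving micrograms available for capture, while precipitation removes free biotin reagent and three 2% SDS washes strip most adsorbed protein. I would expect labelled protein to dominate. A methionine-only sample would identify individual exceptions.

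The more relevant limit is detection. A protein near the threshold can appear in one condition and be missed in the other with little real change. Requiring consistency across triplicates reduces this without eliminating it. Conversely, a protein detected in both conditions could have changed severalfold.

You could conclude that you have recovered about 400 proteins from a fraction enriched for new synthesis, and that the 50 are reasonable candidates for a response to receptor induction, which meets your aim of nominating them. You could not say that those 50 are switched on or off, or that the 350 are unaffected. Remove the known biotin enzymes and obvious contaminants, rank candidates by peptide intensity, and inspect the shared proteins for large differences too. Then confirm the best by targeted measurement of the captured fraction, with the methionine control alongside.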